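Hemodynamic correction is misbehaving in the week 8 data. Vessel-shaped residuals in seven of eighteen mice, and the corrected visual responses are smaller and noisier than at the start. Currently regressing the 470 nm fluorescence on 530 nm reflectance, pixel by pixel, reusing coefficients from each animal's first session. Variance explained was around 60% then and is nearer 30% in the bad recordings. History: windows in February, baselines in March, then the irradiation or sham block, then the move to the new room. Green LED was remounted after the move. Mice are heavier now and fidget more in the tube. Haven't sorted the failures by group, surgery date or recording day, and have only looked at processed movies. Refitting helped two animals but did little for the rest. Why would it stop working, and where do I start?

You probably have two problems. The two mice rescued by refitting had stale coefficients, plausibly because remounting the LED changed the illumination geometry. In the other five, the recordings themselves have probably deteriorated, so start with the raw frames.

My first suspect there is motion or channel misalignment, given the fidgeting. It produces paired bright and dark edges along vessels that worsen during movement. Register both channels, exclude movement bouts and refit. Check for loose headbars, and provide a larger tube with fresh habituation.

Next is the green channel. Glare, saturation, low counts or flicker all make reflectance a poor predictor, and regression then adds its noise to your signal. Check histograms and record a static target, then record with the LEDs off to find light leaks in the new room. Adjust the angle to remove glare, aim for about 70% of full scale, and confirm that each LED fires only within its own frame.

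Third is window clouding or lifting, which blurs vessels in both channels even in still frames. If yours are acrylic and cement and were in the beam, irradiation itself may have degraded them. Clean the surface and renew any clear topcoat. Haze underneath may mean masking that region or excluding the session.

To separate these in an afternoon, put first-session and week 8 raw averages side by side for all eighteen mice, and compare counts, vessel sharpness and frame displacement. Then sort the failures. Clustering by recording day suggests the rig, by weight suggests motion, and by surgery date suggests the preparation. Clustering in irradiated mice could mean changes in the window or skull, or real vascular effects if the images remain bright and crisp. Reimaging two bad and two good mice on one day will show whether the fault follows the animal. If the irradiated windows have deteriorated, neither baselines nor shams control for it, so next time implant both groups after the irradiation block and compare them at matched ages.

From now on, fit coefficients per session on quiet spontaneous activity, and reprocess every time point that way. If residuals persist, try a 405 nm reference for future recordings. Don't interpret the smaller responses as biology until you have ruled out window changes, compared uncorrected traces and checked the screen's position and brightness since the move.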